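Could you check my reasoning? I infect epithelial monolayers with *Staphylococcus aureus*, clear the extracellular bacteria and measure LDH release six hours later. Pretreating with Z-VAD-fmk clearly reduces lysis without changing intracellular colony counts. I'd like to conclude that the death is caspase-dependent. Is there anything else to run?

Test caspase knockout cells first, because Z-VAD-fmk also inhibits staphopain A, a bacterial protease that promotes apoptosis-like epithelial death. Bacteria invade and initially replicate normally without it, so your counts cannot exclude that target.

Also compare drug and vehicle using wild-type, staphopain A-deficient and complemented strains, waiting until the mutant causes measurable lysis. Persisting protection implies another target. Lost protection fits either direct inhibition or downstream caspases.

The inhibition evidence comes from purified enzyme, and its importance inside cells is unknown. Meanwhile, report reduced lysis without claiming caspase dependence.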